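Whenever preparation keeps some parts of a sample more readily than others, the final proportions partly describe the preparation.

In crabs, one molting hormone is concentrated in small regions of a storage organ, which are easily torn away during dissection. An evenly distributed peptide is hardly affected. The incomplete organ therefore seems to have released one hormone selectively, when the dissector has simply left it behind.

At sea, microbes are collected on filters fine enough to be called sterilising. Many of the smallest cells pass through anyway, so a census of the filter understates their share. In each case, one kind of thing has its own way out of the sample.

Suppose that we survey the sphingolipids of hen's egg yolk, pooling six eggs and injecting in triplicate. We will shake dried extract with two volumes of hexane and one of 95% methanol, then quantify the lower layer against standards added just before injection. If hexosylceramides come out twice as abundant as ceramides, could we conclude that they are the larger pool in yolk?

Here the hexane corresponds to the torn tissue and the filtrate, and standards added afterwards can't register what it took. If it takes ceramide preferentially, even two equal pools could give that result.

We have specific grounds for suspicion. With mouse pancreas extracts, hexosylceramides and phospholipids stay in methanol, but ceramides are highly sensitive to its water content. Their signal is about a quarter below the anhydrous value at 2% water, and less than half of it at 5%. Unlike the filter, this step shows no evident sorting by size, so short chains aren't safe.

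Yolk needs its own check before we rank anything. Add class-matched standards, including deuterated ceramide, before extraction. Partition triplicates at 0%, 2% and 5% water, and measure both layers. Use the least water that removes enough fat, with 2% the likely choice, since it clears most triglycerides and cholesteryl esters from pancreas extracts.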